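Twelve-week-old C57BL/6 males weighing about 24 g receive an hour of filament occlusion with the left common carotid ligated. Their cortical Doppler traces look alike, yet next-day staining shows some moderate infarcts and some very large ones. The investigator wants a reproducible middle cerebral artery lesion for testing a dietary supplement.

Ligating the carotid is the customary way to deepen ischemia, but it can starve a second territory.

Write lesion volume as V = M + zP, where M is middle cerebral damage, P is posterior damage, and z is 1 when posterior supply fails and 0 otherwise. If failure has probability p and the volumes are fixed, it adds variance p(1 − p)P².

About half of these mice lack a basilar connection to the posterior cerebral artery, so ligation puts p near its worst value. Because P is comparable to M, affected lesions roughly double, unseen by the cortical probe.

To shrink p, keep the common and internal carotids open, entering through the external carotid stump. Use a 0.23 mm filament coated for only 1.5 mm, sparing the posterior artery's origin. Collateral flow would now make M variable, so tie the pterygopalatine artery until withdrawal. Confirm a Doppler fall exceeding 80%.

Results differ between laboratories, so check that z is 0 by examining hippocampus and thalamus in a pilot.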